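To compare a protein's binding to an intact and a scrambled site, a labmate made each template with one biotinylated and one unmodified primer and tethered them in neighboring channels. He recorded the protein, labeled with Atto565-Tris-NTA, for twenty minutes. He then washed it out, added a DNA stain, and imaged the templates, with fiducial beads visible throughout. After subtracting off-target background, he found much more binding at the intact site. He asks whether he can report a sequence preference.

Yes, his analysis suits his experiment. Off-target subtraction can fall short when DNA carries a mapping dye while the protein is present. That dye may attract the protein's label, as qualitatively reported for Atto633 with Atto565-Tris-NTA, and produce false events exactly at DNA positions. In that situation, one cuts the dye off before adding protein.

Here, the templates carried no dye during the movie, bleached or otherwise. The stain went in after the binding had been recorded, so it could not have caused any of those events. There is nothing to cut off and no reason to redesign the primers.

He should finish in the usual way. He can use the beads to align the final DNA image with the movie, choose a colocalization radius from the measured offsets, and apply the same scoring rules to both templates and to DNA-free locations. He should then report the background-corrected bound fractions with their uncertainties, the protein concentration, and the observation time. The excess at the intact site supports a sequence preference.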